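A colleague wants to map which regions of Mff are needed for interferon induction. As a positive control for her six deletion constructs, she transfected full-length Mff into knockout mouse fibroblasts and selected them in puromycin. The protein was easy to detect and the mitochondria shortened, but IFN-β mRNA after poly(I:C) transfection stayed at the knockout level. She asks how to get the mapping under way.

Most people would first try another knockout clone, assuming that this one has a second defect. The new line could fail in the same way. Stably expressed wild-type Mff can become excessively phosphorylated at its AMPK site, serine 146, and that form drives fission while supporting MAVS signaling poorly. Neither of her checks shows that the protein can restore interferon, and differences among stable deletion lines could simply reflect differences in phosphorylation.

She should repair the positive control first. Have her transfect full-length Mff without selection, transfect poly(I:C) about a day later, and measure IFN-β eight hours after that, with empty-vector and unstimulated controls. She should look for a phosphorylated-to-total Mff ratio near that of parental cells and for induction above the empty-vector knockout. She can then test the deletions the same way, checking phosphorylation wherever the site remains.

If she needs stable lines, she should build them on non-phosphorylatable S146A, accepting the loss of normal AMPK regulation. The evidence for this explanation is limited, so her existing line belongs on the blot too.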